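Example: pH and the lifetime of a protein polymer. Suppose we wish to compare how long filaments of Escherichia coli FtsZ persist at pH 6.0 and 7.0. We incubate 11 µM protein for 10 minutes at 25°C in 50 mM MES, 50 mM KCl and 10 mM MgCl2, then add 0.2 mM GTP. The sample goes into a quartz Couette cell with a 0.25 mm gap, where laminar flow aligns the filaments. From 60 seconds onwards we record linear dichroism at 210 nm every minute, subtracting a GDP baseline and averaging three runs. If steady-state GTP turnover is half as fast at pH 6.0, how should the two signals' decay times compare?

The lifetime of these filaments is set mainly by their fuel supply. With 200 µM GTP and 11 µM FtsZ, there are about 18 nucleotides per subunit. At a rough turnover of two to four per subunit per minute, that supply lasts five to nine minutes. Filaments exchange subunits within seconds to tens of seconds, so the polymer disappears soon after GTP becomes scarce and GDP accumulates.

Shear deserves consideration because it need not act equally on both samples. Lower pH favours bundles, which experience different forces from single filaments, and the unpolymerised GDP baseline cannot correct for this. To upset the comparison, however, flow would have to change GTP consumption substantially at one pH, or add or remove minutes of polymer survival. Forces on short filaments at ordinary alignment speeds are small, and any fragments can regrow or anneal while GTP remains. Shear is therefore more likely to affect the signal's size than its duration.

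Bundling also matters optically, since linear dichroism reports alignment as well as polymer mass. Bundles align better and may disperse more slowly, so the pH 6.0 trace could be taller and have a longer tail. Scaling each trace to its own plateau removes a constant difference in alignment. A tail would have to last several minutes to change the ratio greatly, which is unlikely for dynamic bundles without an added stabiliser. Their slower hydrolysis is already included in the stated turnover.

The signal at pH 6.0 should therefore last about twice as long as that at pH 7.0, for example roughly twelve minutes against six. The appropriate measure is the time from GTP addition, including the first 60 seconds, until the signal falls to half its plateau. The factor of two applies to this overall lifetime, and need not apply to the steepness of the final fall.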